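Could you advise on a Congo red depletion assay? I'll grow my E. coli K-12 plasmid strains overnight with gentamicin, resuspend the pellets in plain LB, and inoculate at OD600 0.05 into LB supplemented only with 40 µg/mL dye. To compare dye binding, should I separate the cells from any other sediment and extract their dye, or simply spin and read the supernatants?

You'd be inferring binding from disappearance, and an indirect total runs high if a second process feeds it. Acid output, for instance, can overstate glycolysis, since even cells given no sugar register some.

The second process to consider here is precipitation of Congo red by gentamicin, which looks just like binding. That requires an appreciable amount of drug in the dye medium. Yours is discarded with the overnight broth, so you already have the conditions that the assay calls for.

Just read the supernatants. Spin at 14,000 × g for five minutes, measure at 490 nm, subtract the dye-free culture's absorbance, and compare with cell-free dye medium as usual.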